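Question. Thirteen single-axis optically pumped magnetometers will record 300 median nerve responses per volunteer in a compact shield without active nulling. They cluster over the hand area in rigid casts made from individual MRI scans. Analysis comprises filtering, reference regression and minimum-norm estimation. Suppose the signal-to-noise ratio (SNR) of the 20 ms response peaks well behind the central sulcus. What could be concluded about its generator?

Model answer. Misregistration is the obvious concern, but individual casts fix the sensors against each person's anatomy.

More troubling is that the map depends on a weak signal outcompeting incompletely removed background. Gentle processing keeps signals large, but detectability is a ratio. A harsher step improves it whenever noise shrinks by more than signal does.

Here, nearly uniform interference can survive regression in strength. Left in, it lowers SNR and, in this kind of array, can shift the maximum posteriorly. Claiming an unusual parietal generator could therefore mean mistaking a processing artefact for anatomy.

No such conclusion is justified until first-order homogeneous field correction has been tried. It roughly halves sensor amplitudes, because local brain fields partly resemble uniform ones, yet can improve both SNR and localisation. Remove bad channels and regress the references. Then multiply data and lead field by M = I − N pinv(N), where N holds the n sensors' unit orientations, and invert at rank n − 3. Compare identical trials with and without correction, retaining it if SNR rises across volunteers and the maximum lies near the central sulcus.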